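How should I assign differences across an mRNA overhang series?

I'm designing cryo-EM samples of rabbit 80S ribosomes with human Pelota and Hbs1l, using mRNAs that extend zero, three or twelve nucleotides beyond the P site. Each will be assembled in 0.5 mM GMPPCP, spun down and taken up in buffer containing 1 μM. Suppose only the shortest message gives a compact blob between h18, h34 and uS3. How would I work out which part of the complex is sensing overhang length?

Most people would consult the final buffer and the yeast structure, then pick the Hbs1l N-terminus. That overlooks your assembly mix. Although the evidence is only anecdotal, these complexes on truncated mRNA can show latch density resembling GMPPCP despite dilution to a nominal 1 μM.

Write down each reagent's peak concentration, including the 0.5 mM GMPPCP, and dock that nucleotide before trying a flexible domain. Should it match the blob, describe it as a probable reconstitution artifact, quote the assembly concentration, and keep it out of your model of length sensing.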